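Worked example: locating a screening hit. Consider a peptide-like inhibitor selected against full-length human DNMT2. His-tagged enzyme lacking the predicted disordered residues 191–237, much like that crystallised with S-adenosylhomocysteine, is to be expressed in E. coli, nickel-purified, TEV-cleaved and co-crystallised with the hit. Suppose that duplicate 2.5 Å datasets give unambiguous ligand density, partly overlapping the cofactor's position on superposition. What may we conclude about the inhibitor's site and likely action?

Unambiguous density at 2.5 Å, reproduced in two datasets, is sufficient to place the inhibitor and identify the residues around it, although fine details of hydrogen bonding will be less certain. S-adenosylhomocysteine marks the pocket used by the methyl donor, S-adenosylmethionine (SAM). Since two molecules cannot occupy the same space, even partial overlap implies that inhibitor and cofactor cannot both bind in their observed poses.

The hit was selected against full-length enzyme, so could removing 47 residues have misled us? For that to happen, the missing segment would have to supply the real binding site, or its loss would have to reshape the pocket. However, the segment is predicted to be disordered and lies outside the conserved motifs that form the cofactor site, and a very similar construct folds and binds S-adenosylhomocysteine. The inhibitor also binds the shortened protein in a defined pose, at a site that readily explains its activity. The deletion therefore gives no good reason to doubt the assignment.

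The structure predicts that raising the SAM concentration will weaken inhibition. Kinetic measurements would establish the formal inhibition pattern and potency, which density alone cannot provide.

We may conclude that the inhibitor binds at a site partly overlapping DNMT2's cofactor pocket, and that it most likely blocks methyl transfer by competing with SAM.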